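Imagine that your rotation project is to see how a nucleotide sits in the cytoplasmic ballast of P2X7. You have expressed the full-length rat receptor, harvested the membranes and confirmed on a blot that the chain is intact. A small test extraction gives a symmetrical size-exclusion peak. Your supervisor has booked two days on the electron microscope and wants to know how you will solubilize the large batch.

Most people would reach for the established rodent mixture of 40 mM dodecyl maltoside and 8 mM cholesteryl hemisuccinate, or CHS. Here they would be right.

When would that choice let you down? It would do so with human P2X7, which is more dependent on added sterol. With too little, you see the outside of the channel and its membrane helices, but the cap, anchor and ballast become faint or vanish. For that protein, you extract with about 17 mM CHS.

Your receptor, however, comes from the rat, and it gives complete maps without the increase. So stay at 8 mM. Stir for ninety minutes in the cold, and clear the extract for an hour at 186,000 × g. Use 1 mM detergent with 0.2 mM CHS on the affinity column, and then 0.5 mM detergent alone for gel filtration. Freeze your grids, inspect the first 3D classes as you would for any sample, and go on to look at your nucleotide.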